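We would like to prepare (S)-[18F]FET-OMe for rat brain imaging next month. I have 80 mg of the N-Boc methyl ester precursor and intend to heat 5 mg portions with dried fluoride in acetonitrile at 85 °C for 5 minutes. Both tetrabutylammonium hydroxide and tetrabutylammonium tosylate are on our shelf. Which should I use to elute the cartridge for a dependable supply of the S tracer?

The usual choice would be tosylate for its mildness, but this Boc methyl ester comes out nearly racemic with either eluent, probably because base removes its alpha proton. Tosylate also makes its yield lower and less consistent.

An N-trityl analog is the first thing to try. Measure enantiomeric excess, 100 × (S − R)/(S + R), before and after labeling, using chiral HPLC that resolves a racemic standard. Your current precursor hydrolyzes to complex mixtures, so if its enantiomers coelute, estimate its value from a similarly made fluoroethyl analog. Put next month's effort into the trityl route.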